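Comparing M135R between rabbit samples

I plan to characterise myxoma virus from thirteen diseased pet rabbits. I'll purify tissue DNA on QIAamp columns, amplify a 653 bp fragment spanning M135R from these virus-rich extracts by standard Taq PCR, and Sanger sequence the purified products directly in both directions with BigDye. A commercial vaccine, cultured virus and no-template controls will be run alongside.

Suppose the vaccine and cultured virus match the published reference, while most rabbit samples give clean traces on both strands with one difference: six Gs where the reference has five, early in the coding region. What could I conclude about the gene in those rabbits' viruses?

Let's start with how we could get an extra G that the virus doesn't have. Taq can slip in a run of identical bases, and sequencing both strands wouldn't remove that error, because both reads come from the same PCR product. But we are sequencing the whole product pool directly. For a clean six-G trace, most molecules would need the same insertion. Slippage in a run of only five affects a small minority, and a substantial mixture would give us overlapping peaks after the run. We see clean traces, and the vaccine and cultured virus keep their five Gs under the same chemistry.

Now we should ask whether those controls are a fair comparison, since the rabbit DNA comes from tissue. The difference that could matter is template number: if we began with one or two copies, an early error could take over. These extracts are rich in virus, though, so we start with many independent templates. We would also need the same accident in most of the rabbits. Host DNA or residual inhibitors might lower the yield, but they offer no credible route to a uniform single-base insertion.

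Could one six-G product have contaminated the others? It would have to overwhelm abundant viral template in each affected tube while sparing the five-G controls. Provided the no-template controls are blank, that is very unlikely.

So we can conclude that the predominant virus in those rabbits really carries a one-base insertion in M135R. Because it lies early in the coding region, it shifts the reading frame and very probably prevents production of normal, full-length M135 protein. We can translate the sequence to locate the predicted stop, and report a frameshifted, probably inactivated gene that differs from the vaccine tested. The sequence alone doesn't establish any effect on disease severity.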